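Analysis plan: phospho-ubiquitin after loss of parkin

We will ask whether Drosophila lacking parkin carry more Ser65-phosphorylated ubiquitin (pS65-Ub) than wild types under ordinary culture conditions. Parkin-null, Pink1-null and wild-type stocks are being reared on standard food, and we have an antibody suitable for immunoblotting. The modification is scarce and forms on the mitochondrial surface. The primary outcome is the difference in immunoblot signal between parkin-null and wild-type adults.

Measure the primary outcome in detergent lysates of whole flies, solubilising membranes before any pellet is discarded.

Isolating mitochondria first would bias the result towards no difference and could hide most of the effect. In parkin nulls, pS65-Ub lies mainly on disrupted, often greatly enlarged muscle mitochondria. These may sediment with the debris or break into fragments that pellet too slowly. Neither route is established, and the loss has not been quantified. ATP5A recovery cannot validate a fraction, because the affected organelles are depleted of that marker.

Each independent collection will be processed cold, as follows.

1. Collect males aged 2–3 days for every genotype, since the signal increases with age.
2. Make RIPA buffer from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors.
3. Place 5–20 flies directly in 180 µL with 1.4 mm ceramic beads.
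4. Bead-beat for three 10-second bursts, cooling between them, and rest on ice for 10 minutes.
5. Centrifuge at 21,000 × g for 5 minutes and take 90 µL of supernatant. Centrifuge this at 21,000 × g for 10 minutes and take 50 µL.
6. Blot 30 µg of protein in LDS sample buffer. Divide each lane's pS65-Ub signal by its total-protein stain, and compare these values between genotypes.

Only signal that is absent from Pink1 nulls or removed by the deubiquitinase USP2 will count as specific. Wild types given 5 mM paraquat for three days will be the positive control. A blank lane from young untreated wild types will be reported as below detection, since trace amounts are present.

Fractions will enter later analyses only if blotting every pellet and supernatant beside total lysate, for each genotype, shows that enrichment preserves the difference. Flight-muscle immunostaining will provide confirmation that does not depend on extraction.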